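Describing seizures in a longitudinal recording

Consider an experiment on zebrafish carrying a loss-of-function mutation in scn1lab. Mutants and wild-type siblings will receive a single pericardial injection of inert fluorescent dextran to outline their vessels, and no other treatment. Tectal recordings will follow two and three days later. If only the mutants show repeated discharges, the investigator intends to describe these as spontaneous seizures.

Start by checking what goes into the needle. Here it is an inert tracer, so the usual description is sound. Late seizures become ambiguous when the injection contains a convulsant such as kainic acid, which stays in the larval head for days and must be measured before anyone claims spontaneity. These animals never receive a convulsant, so there is none to clear, and the wild-type siblings control for the procedure. Compare discharge rates between genotypes, and report repeated seizures in the mutants as spontaneous.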